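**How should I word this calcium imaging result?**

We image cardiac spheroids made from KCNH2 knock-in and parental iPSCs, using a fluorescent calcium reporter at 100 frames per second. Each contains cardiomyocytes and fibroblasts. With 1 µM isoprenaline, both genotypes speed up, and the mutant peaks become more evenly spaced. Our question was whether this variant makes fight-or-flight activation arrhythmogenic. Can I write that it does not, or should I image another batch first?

A recording from nerve-free spheroids contains only the muscle's response, yet KCNH2 also acts in sympathetic neurons, where variants can cause hyperactivity. Tissue that steadies under isoprenaline can turn irregular when those neurons fire. Another batch would share that blind spot, so report the adrenergic response and leave sympathetic triggering open until you have done the following.

First, grow sympathetic organoids from both lines. Set 250,000 iPSCs in 50 µL of collagen (1 mg/mL), feeding with Neurobasal-A, B27, N2 and ascorbate. For days 0–5, include SB431542 (10 µM), LDN193189 (100 nM), CHIR99021 (3 µM) and DAPT (10 µM). Use retinoic acid (100 nM) on days 3–10, BMP4 (10 ng/mL) on 3–15, FGF2 (10 ng/mL) on 10–15, TGFβ1 (5 ng/mL) on 10–28 and DAPT (2.5 µM) on 15–28. Check for PHOX2B, TH and DBH.

Next, fuse day-40 organoids to four-week spheroids and keep them six weeks in 1:1 neural and cardiac media. Pair mutant with mutant, parental with parental, and mutant neurons with parental muscle. The last pairing shows what the neurons contribute.

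Now comes the decisive part. Image a baseline at calcium titrated to half-maximal contraction. Add 100 nM atropine, since some neurons will be cholinergic, then 30 µM nicotine with the camera running. Use the first 30 seconds, as the effect may be brief. From a muscle-only region, calculate the standard deviation of peak-to-peak intervals against baseline and across pairings. Look for extra beats, because acceleration alone also spreads intervals.

Separately, test 1 µM isoprenaline, 1 µM propranolol pretreatment, and repeat nicotine with and without 50 µM mexiletine. Neuronal triggering can resist propranolol. Give nerve-free mutants nicotine too, and record voltage before claiming afterdepolarizations.

This rests on limited work in rings, so check that your parental fusions show propranolol-reversible acceleration. Make extras and report those that fail to respond.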